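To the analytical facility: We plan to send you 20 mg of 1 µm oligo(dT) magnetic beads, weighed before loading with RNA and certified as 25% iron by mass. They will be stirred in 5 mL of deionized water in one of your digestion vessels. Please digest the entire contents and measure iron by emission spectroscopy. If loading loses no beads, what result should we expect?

Your beads will be sitting in conditions where they can join up, which matters whenever a method takes each object for one unit. Gene delivery vectors, for instance, look oversized by light scattering when they cluster. RNA-loaded beads similarly reach about 6 µm within minutes in water at your 4 g/L, although they stay near 1.1 µm in high-salt buffer with SDS. A particle count would read low.

For that error to arise, though, we would have to count or size objects, and you are asking for total iron. A clump contains exactly the iron of its member beads. Because we dissolve everything in the vessel, there is no unrepresentative aliquot to worry about either.

Expect about 5 mg of iron, and send the beads in water as planned.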